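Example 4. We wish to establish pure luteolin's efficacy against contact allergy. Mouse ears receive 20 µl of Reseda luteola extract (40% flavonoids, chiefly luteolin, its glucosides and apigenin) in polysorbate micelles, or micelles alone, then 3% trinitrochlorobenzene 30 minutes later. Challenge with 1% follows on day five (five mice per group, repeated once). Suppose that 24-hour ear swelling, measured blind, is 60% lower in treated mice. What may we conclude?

If I imagine pure luteolin later failing despite this clean result, where would I have gone wrong? I could suspect the polysorbate, which might alter hapten penetration, but the controls receive it too. Loaded micelles would have to behave very differently from empty ones to explain a 60% reduction, so I doubt that detergent alone is responsible, although it may be needed for delivery.

What my control cannot see is which part of the extract acted. Some 60% is not flavonoid at all, and the remainder includes glucosides and apigenin, itself an anti-inflammatory compound. These could plausibly supply much of the protection, and repeating the experiment only repeats the mixture. Luteolin is a good candidate, but I have never varied it independently. Nor have I measured anything that identifies an antioxidant mechanism.

I can conclude that this micellar extract, applied before sensitization, reduces subsequent ear swelling by about 60% relative to vehicle. I cannot conclude that pure luteolin works, or that it treats established allergy. For that first claim, I would test purified luteolin in the same micelles, at doses spanning its measured content in the extract, alongside whole extract, vehicle and ideally luteolin-depleted extract.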